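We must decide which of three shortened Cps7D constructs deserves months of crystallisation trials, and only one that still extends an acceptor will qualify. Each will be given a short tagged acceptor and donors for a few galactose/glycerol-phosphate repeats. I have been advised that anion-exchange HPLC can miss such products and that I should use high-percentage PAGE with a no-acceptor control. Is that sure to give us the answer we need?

Yes, for seeing whether short extension has occurred, PAGE works in this system. Its ability to count one to five repeats is not established, but your choice needs no count.

The method follows from how each signal arises. Let a be the amount by which one galactose brings a short acceptor forward on the column, and b the amount by which one glycerol-phosphate holds it back. As a rough description, n complete repeats then change retention by n × (b − a). Counting phosphates considers only b and predicts a ladder. For these products on CarboPac PA100 with NaCl at pH 8, however, a and b are roughly equal, and five repeats can leave the peak close to its origin. A working construct and a dead one then give similar traces. On other columns, treat an unmoved peak as inconclusive.

Why galactose weakens retention is unknown, but the remedy does not depend on the explanation, since a gel separates by size and charge.

The stained lane, in turn, is the sum of leftover acceptor, extended acceptor and untagged polymer made from scratch. To recognise the second, you need a reference for each of the other two. That gives the procedure.

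1. Incubate each construct with both donors, once with acceptor and once without.
2. Mix 10 µl of each reaction with 10 µl of 2 M sucrose as a first loading.
3. Run the pairs on a 25% gel beside unreacted acceptor.
4. Stain with Alcian blue/silver.
5. Identify products that appear in the complete reaction and in neither reference lane.

Anion exchange remains useful for single transfers, where only a or b acts, and for longer polymers, where the cancellation fades. For crystallisation, choose a construct that gives acceptor-dependent products on the gel, even if its HPLC peak has stayed put.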